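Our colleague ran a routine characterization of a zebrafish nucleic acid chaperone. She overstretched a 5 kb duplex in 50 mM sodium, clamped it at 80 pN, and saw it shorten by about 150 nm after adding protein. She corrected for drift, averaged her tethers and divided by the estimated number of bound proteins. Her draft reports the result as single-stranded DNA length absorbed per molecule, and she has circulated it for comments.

The division is premature, because melting usually leaves the second strand attached and slack. A chaperone that couples it to the taut strand lowers the tension in that strand, shortening the tether without absorbing any DNA.

She should first calculate x(80) − x(40) from an extensible freely jointed chain fit to bare single-stranded DNA. This gives about 0.05 nm/nt, or 250 nm for her construct. Falling short of that figure does not clear her result, since partial coupling could supply all 150 nm. Averaging cannot remove such a bias.

Whether this chaperone bridges strands is unknown, so the essential revision is a true single-strand control. She should attach both beads to one strand, digest the other, confirm the bare polymer curve, and repeat under identical conditions. Binding and washout rates should establish comparable occupancy. If the shortening then largely vanishes, it depended on the complement, even if the rates agree between substrates.

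Any structural claim should come from the single strand at several forces, including lower ones where compaction is easier.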